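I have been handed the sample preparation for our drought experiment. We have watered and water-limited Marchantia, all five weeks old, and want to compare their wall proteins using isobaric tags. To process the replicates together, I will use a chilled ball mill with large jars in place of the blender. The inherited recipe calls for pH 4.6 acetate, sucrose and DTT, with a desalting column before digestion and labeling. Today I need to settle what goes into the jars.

What stands out is that DTT is being asked to protect mature liverwort at pH 4.6. Its reactive thiolate fraction is 1/(1 + 10^(pKa − pH)), which comes to about 1 in 40,000 for a pKa of 9.2. That probably helps explain why these thalli can turn nearly black despite DTT. A mill exposes phenolics to oxidizing enzymes just as a blender does, and the products can attach to the proteins I want to quantify. My desalting column will not take that color out.

The protection therefore has to be in the jars before they shake. I will suspend 1% polyvinylpolypyrrolidone in the buffer, then freshly add protease inhibitors, 20 mM DTT and 10 mM tris(2-carboxyethyl)phosphine (TCEP), which still reduces in acid. Its hydrochloride will pull the pH down, so I must bring that back to 4.6.

I cannot promise more identifications, since the support for TCEP is mainly improved color. I will mill spare plants from both treatments first and look for light brown extracts with repeatable gel bands.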